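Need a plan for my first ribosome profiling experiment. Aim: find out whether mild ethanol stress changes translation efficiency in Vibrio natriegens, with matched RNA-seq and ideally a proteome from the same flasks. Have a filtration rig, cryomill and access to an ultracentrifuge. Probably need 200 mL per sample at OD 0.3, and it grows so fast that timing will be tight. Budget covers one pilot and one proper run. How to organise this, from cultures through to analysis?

Use the pilot to settle harvesting and digestion, then run control and ethanol cultures in four biological replicates, taking all three measurements from each flask.

Start with cheap growth curves in your final medium, testing 1 to 3% ethanol for a dose that slows growth by about 20%. Use 200 mL of prewarmed medium in 2 L baffled flasks, inoculated from exponential cultures at OD 0.003 or below. Stagger flasks by 20 minutes and time treatment so that both conditions finish at OD 0.3. Ten minutes of exposure captures direct translational effects, but choose at least five doublings if the proteome must reflect the same state.

Take 10 mL for proteomics, filter the rest, and scrape straight into liquid nitrogen, ideally within a minute. Rehearse this, and if filters clog, freeze culture directly. Skip chloramphenicol pretreatment, which distorts profiles. Cryomill with frozen buffer containing 20 mM Tris pH 8, 100 mM ammonium chloride, 10 mM magnesium chloride, 5 mM calcium chloride, 0.4% Triton X-100, DNase I and 1 mM chloramphenicol. Reserve undigested lysate for RNA-seq and backups.

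In the pilot, use one culture per condition and try roughly 375, 750 and 1,500 units of MNase per 0.5 mg RNA for an hour at 25 °C, checking your supplier's unit definition. Stop with EGTA, run 10 to 50% sucrose gradients, and choose the lowest dose that collapses polysomes. Select 15 to 45 nucleotide fragments from monosomes, repair the ends and build libraries with UMIs. Sequence shallowly to check coding-region enrichment and design depletion oligos against the main rRNA contaminants. Weak periodicity is normal with MNase.

For the proper run, aim for 10 million non-rRNA reads per library, balancing conditions across batches. Map to both chromosomes, exclude gene ends, and test the assay-by-condition interaction in DESeq2. This measures relative efficiency, so keep undigested polysome profiles to spot global changes. Label-free DIA is sufficient for the proteome.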